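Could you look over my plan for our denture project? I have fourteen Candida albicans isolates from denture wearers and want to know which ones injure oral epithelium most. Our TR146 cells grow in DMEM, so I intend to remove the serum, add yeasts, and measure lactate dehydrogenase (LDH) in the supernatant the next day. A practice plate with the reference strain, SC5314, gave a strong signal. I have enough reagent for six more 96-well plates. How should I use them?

Spend the first plate choosing the infection medium. Damage requires hyphae, and SC5314 filaments unusually readily, so your practice plate says little about patient isolates. Most vaginal isolates filament poorly in serum-free DMEM and can falsely appear harmless, whereas RPMI-1640 supports measurable damage. That evidence comes from A431 cells, so your oral system needs its own check.

1. Grow confluent monolayers and serum-starve them overnight.
2. Test several isolates, SC5314, and uninfected controls in both DMEM and RPMI, each without serum or phenol red. Match the yeast suspension to the well's medium.
3. Add one yeast per 100 epithelial cells and incubate for 24 hours at 37°C in 5% CO₂.
4. Look for hyphae and healthy uninfected monolayers, then spin gently and assay the supernatants.

If RPMI lifts the isolates above background and your cells tolerate it, use it for independent repeats of all fourteen. Report 100 × (isolate − uninfected)/(SC5314 − uninfected), using each plate's own controls. Don't boost weak signals with serum, which contributes LDH and induces hyphal clumps.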